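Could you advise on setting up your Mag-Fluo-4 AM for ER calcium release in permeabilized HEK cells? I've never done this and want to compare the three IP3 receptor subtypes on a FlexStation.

Use IP3R-null HEK cells expressing each subtype at comparable levels. Load with 20 µM Mag-Fluo-4 AM for an hour at room temperature in HEPES-buffered saline containing 0.02% Pluronic and 1 mg/mL BSA.

Permeabilize with about 10 µg/mL saponin in 140 mM KCl, 20 mM NaCl, 2 mM MgCl2, 1 mM EGTA and 20 mM PIPES (pH 7.0), checking with trypan blue. Wash, resuspend at 200 nM free calcium with 10 µM FCCP, and spin into coated black plates.

Read at 490/525 nm. Add 1.5 mM MgATP, let uptake plateau (about 150 seconds), then add IP3 (1 nM to 30 µM) with 1 µM thapsigargin. Fluorescence falls with release.

Normalize to the ionomycin-releasable signal, and run all three subtypes plus null cells on every plate.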